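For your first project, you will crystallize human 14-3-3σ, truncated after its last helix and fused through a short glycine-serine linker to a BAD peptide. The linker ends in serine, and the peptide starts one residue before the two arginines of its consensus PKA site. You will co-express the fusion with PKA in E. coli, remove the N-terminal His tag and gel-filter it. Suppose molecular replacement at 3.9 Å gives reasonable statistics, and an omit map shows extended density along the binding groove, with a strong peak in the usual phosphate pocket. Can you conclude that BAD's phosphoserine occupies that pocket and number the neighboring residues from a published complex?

The question is whether anything other than BAD's phosphoserine could give this density. The construct reads Gly-Ser-X-Arg-Arg-X-Ser across the junction, so the last linker serine lies only five residues before the intended site.

During expression, PKA should phosphorylate the consensus serine efficiently. However, a co-expressed kinase has hours to act and can also modify exposed serines in poor sequence contexts. The linker serine lacks the preferred upstream arginines, which makes it a weaker substrate, but it is flexible and accessible. If it is phosphorylated, binding in the groove could protect it from phosphatases, and tethering would compensate for low affinity.

Purification eliminates some alternatives. Any phosphate on the His tag leaves with the tag, and gel filtration removes small phosphorylated contaminants. It will not reliably separate singly and doubly phosphorylated fusions, however, and crystallization can select a minor form. A short linker might keep its serine from reaching its own groove, but not the groove of a neighboring molecule in the crystal. Sulfate or phosphate from the mother liquor could also fill the pocket, although the extended density does argue that some peptide is bound.

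The map cannot settle these possibilities. At 3.9 Å, side chains are poorly defined, and an extended backbone bearing a phosphate looks much the same in either register. Molecular replacement statistics are dominated by the helical core. Omitting the peptide reduces model bias without adding resolution, and copying published numbering would assume the very assignment in question.

The density therefore supports a bound peptide, probably phosphorylated, but there is a real risk of misnumbering it by five residues, even if the intended site remains the likelier occupant. The peptide should stay unnumbered until tandem mass spectrometry, ideally of washed crystals, locates the phosphates. If only the BAD serine is modified, the published register is reasonable. If the linker is also modified, the structure should be redetermined with a serine-free linker.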